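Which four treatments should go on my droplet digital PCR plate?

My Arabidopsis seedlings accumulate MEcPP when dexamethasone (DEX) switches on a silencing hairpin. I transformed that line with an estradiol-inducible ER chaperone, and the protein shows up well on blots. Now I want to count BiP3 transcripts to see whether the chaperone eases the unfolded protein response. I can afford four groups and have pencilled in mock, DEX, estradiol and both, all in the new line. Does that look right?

Replace the mock and estradiol-only groups with the parental hairpin line, given DEX plus vehicle or DEX plus estradiol. Estradiol can lower MEcPP-triggered BiP3 expression in plants with no estradiol-inducible construct, while silencing and MEcPP stay unchanged. Your layout would credit that drop to the chaperone, however precisely you count droplets.

Run both lines together and calculate log2(BiP3 copies/reference copies). Subtract the parent's estradiol-minus-vehicle difference from the new line's, and report this genotype × estradiol interaction with its confidence interval. Evidence for the suppression is limited, so let your parental samples show its size. Provided DEX induction is established, unstressed baselines can wait.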